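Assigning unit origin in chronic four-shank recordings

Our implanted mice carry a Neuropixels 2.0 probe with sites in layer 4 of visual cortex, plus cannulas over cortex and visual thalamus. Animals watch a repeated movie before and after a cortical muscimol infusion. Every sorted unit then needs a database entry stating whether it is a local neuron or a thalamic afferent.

A quick pass that files every sharply suppressed unit under "local" will mislabel afferents, whose rates can themselves drop by around 80%.

1. Retain small, complex, broad and multiunit-tagged clusters, since afferents hide among them.

2. Average up to 50,000 raw spikes across channels, correcting sampling offsets and clipping near 5 µV. Seek a brief spike, then a second peak exceeding 1 ms over more than roughly 100 µm of shank. Use distance because site spacing differs between probes.

3. For stable waveforms in nearly silenced tissue, compute post-infusion rate over baseline rate. Afferents stand out by keeping perhaps a fifth beside neighbors keeping almost nothing. No cutoff is validated.

4. Enter units showing both signs as putative afferents. Leave disagreements unassigned, because underdosed neurons also fire.

5. Where possible, confirm with 100 nL of 100 µM tetrodotoxin in visual thalamus, which should abolish the remainder.

Findings elsewhere are inconsistent, and shanks crossing layer 4 may catch few axons, so use step 5 to test this in your implants.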